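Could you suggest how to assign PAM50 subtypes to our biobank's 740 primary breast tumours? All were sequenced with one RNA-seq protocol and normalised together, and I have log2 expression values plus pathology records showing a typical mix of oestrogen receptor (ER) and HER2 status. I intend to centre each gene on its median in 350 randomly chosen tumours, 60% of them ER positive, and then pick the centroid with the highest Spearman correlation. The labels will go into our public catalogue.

Treat those labels as preliminary. Many tumours correlate almost equally with two centroids, so another draw of 350 would change roughly 5% of calls, despite the ER matching.

Using all 740 tumours, calculate each gene's mean log2 expression within each preliminary subtype. Add those means and divide by the number of subtypes, leaving out Normal-like if it is scarce. Equal weighting stops common subtypes from dominating. Subtract this new reference from the original log2 values and classify again.

Repeat everything from ten random subsets and compare calls pairwise. Expect disagreement to fall to about 1%.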